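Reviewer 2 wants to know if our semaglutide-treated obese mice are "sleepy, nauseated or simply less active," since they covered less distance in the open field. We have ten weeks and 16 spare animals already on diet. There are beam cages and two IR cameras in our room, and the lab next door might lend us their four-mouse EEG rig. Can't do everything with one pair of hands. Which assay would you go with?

I'd borrow the EEG rig and record EEG/EMG with your IR cameras running. Beams and video alone can't reliably separate sleep from sitting still, which is the heart of the reviewer's question.

- Use weeks 1 to 4 to implant 12 mice in batches and allow two weeks of recovery, keeping four as replacements.
- In weeks 5 to 8, run three cohorts, each with two semaglutide and two vehicle mice. Allow three days of tether habituation and check that they hold their weight, then record 24 hours of baseline and 24 hours on treatment, matching your original dose and treatment day.
- Keep the last two weeks for scoring and writing.

More NREM supports sleepiness, while unchanged sleep with less movement during wake supports reduced activity. Six per group will only detect fairly large effects, so compare changes from baseline.

EEG won't settle nausea, and malaise can itself increase sleep. Record food intake and weight, score hunching and grooming from the video, and state that limitation. If the editor insists, use conditioned taste aversion, since kaolin intake is unreliable in mice.

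If you can't secure the rig and an experienced surgeon this week, run all 16 in the beam cages. Report the counts as locomotor activity, by light phase and in two-hour bins, and tell the reviewer they can't establish whether sleep differs. Don't convert them with the usual 40-second immobility rule, which can miss the extra sleep of obese mice and could mislead when one group is losing weight.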